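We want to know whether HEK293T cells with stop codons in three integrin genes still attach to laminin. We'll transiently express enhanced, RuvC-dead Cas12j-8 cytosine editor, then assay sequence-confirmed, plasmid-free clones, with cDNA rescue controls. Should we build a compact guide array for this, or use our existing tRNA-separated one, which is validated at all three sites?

Off-target edits are the usual concern, but your rescue controls address them.

Your construct does resemble a case of supplying cells with something needed only on biochemical evidence. Cas12j requires RuvC for array processing in vitro, yet the dead editor, for unknown reasons, edits three sites from plain arrays in HEK293T about as well as with single guides, reportedly remaining efficient without a 3′ ribozyme. A new design should therefore start bare.

Overlooking that costs something when you are building a cassette, short of space, or claiming that the tRNAs are necessary. You already have a working plasmid, and it will be gone before you measure attachment. Its tRNAs may well be dispensable, but a stop codon is the same however the guide arose. Transfect the existing array, confirm your clones and run the assay as planned.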